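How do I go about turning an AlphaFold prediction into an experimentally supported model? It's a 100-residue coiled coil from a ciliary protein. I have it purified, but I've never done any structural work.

Test the prediction's main claims in turn: helicity, number of chains, shape and chain direction. About 2 to 3 mg should cover the first three.

1. Predict it as a dimer, trimer and tetramer, and compare the confidence scores and predicted aligned error plots. AlphaFold can be confidently wrong about coiled-coil orientation and register, so keep the alternatives.
2. Measure circular dichroism at 0.15 mg/mL in phosphate buffer in a 1 mm cell. Minima at 208 and 222 nm show helix, and a cooperative melt supports a folded structure.
3. Get the chain count by gel filtration with light scattering (SEC-MALS), injecting about 100 µL at 2 mg/mL. Gel filtration alone overestimates the mass of rods.
4. Send it for mail-in small-angle X-ray scattering (SEC-SAXS), typically 50 µL at 5 to 10 mg/mL, and fit your models using the FoXS server, including any tag. A continuous coil should be about 15 nm long. Check the cross-sectional radius too: roughly 0.8 to 0.9 nm for two helices and 1.0 to 1.4 nm for four. A half-length dimer with four-helix thickness suggests that each chain folds back, which mass cannot reveal, so fit a hairpin model in that case. Contact the beamline early, as staff often help beginners.
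5. Test direction by placing a single cysteine near one end. Efficient disulfide formation in dilute solution, without larger oligomers, supports parallel chains.

Agreement gives you a defensible model of the overall architecture. If you need side-chain packing or exact register, ask a crystallography facility to screen at around 10 mg/mL, trimming any predicted floppy ends first. Check any crystal structure against the SAXS data, even if it matches AlphaFold.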